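Dear colleague,

A fluorescent reporter for the protein αSMA is meant to separate activated heart fibroblasts from resting ones. Soon after infarction it misses most activated cells, probably through delay, and the contaminated negative fraction blunts comparisons. Trusting a label without checking individual cells can blur any two groups. Now consider your plan.

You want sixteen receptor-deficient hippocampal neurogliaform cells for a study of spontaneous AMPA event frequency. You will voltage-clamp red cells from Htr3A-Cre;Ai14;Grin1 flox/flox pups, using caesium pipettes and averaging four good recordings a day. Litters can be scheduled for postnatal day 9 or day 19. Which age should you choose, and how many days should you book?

Your red label, like their reporter, is standing in for a protein. Their unwanted cells hide among the negatives, yours among the positives. Four days would give you sixteen red cells but a diluted effect, which you might dismiss.

The heart workers can harvest later. You gain nothing by that: at either age, about half of labelled cells retain NMDA/AMPA ratios above 1, and only a quarter lack synaptic NMDA current altogether. Nobody knows why. Nkx2.1-Cre gives almost complete loss with this allele, so penetrance has to be measured for each driver.

Choose the age on biological grounds. Book eight days of mutant recordings for sixteen hypofunctional cells, or sixteen days for as many nulls, and revise after a pilot. Finish every recording with an NMDA/AMPA measurement, cut at the lowest value in matched controls, and keep the escapers as your within-slice comparison.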